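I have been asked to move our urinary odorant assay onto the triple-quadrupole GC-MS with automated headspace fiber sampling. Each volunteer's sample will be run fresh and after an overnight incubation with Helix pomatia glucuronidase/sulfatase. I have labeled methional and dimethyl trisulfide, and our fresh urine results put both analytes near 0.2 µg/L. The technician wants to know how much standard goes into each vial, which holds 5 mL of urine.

I will give her two standard mixtures, with the one for digested urine ten to fifteen times stronger in these compounds. Neither molecule has an obvious site for glucuronidation or sulfation, so one mixture would seem sufficient. Yet snail enzyme treatment raises methional roughly tenfold and dimethyl trisulfide roughly fifteenfold. That happens during incubation, so changing the instrument will not remove it.

The spike is fresh concentration × urine volume × expected rise. Fresh vials need 0.2 ng/mL × 5 mL, or 1 ng of each label. Digested vials need about 10 ng of labeled methional and 15 ng of labeled trisulfide, added after incubation. With only 1 ng, a typical digest would overshoot a calibration covering analyte-to-standard ratios of 1:5 to 5:1.

These factors rest on limited evidence, and our extraction is new. I will therefore try several individual urines, inspect the digests for interfering peaks and move the spikes toward 1:1. Because the precursors are unknown, I will describe any gain as released or formed by treatment.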